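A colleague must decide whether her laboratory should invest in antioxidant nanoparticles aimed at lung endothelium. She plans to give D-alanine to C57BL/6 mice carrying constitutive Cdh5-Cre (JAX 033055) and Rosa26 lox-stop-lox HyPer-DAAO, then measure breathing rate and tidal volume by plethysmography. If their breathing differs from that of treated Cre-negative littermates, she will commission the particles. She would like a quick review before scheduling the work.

A quick positive result could send the money toward the wrong cell type. In this cross, nearly all nodose and lumbar dorsal root ganglion (DRG) neurons express the oxidant-generating enzyme, and activating it causes sensory ganglia to degenerate. Nodose neurons carry lung feedback that shapes each breath. Altered breathing could therefore arise without any contribution from lung endothelium, and her littermate controls would not reveal that.

I would make the purchase depend on the following work.

1. Most importantly, breed the same HyPer-DAAO allele to Tie2-Cre (JAX 008863). This yields expression in arteries while leaving it undetectable in DRG neurons.

2. Demonstrate enzyme activity in lung vessels under each driver. Normal breathing would mean little in a cross whose vascular enzyme was inactive.

3. Collect nodose ganglia and DRG from untreated adults of both crosses, and stain for the transgene, NeuN and an endothelial marker. Nodose tissue matters especially here, because a clean DRG does not establish that Tie2-Cre spares vagal neurons.

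4. Check that vessels stain and that tissue from Cre-negative, allele-positive littermates does not. Sort out any leak or background before reading the neurons. If Tie2-Cre labels nodose neurons, change drivers again. An inducible Cdh5 line activated in adulthood might serve, but would need its own validation.

5. Put both crosses and their controls through the same D-alanine schedule and plethysmography sessions.

If breathing changes in both crosses and Tie2-Cre spares the relevant neurons, she has support for an endothelial origin, with the qualification that both drivers can also target blood cells. If it changes only with Cdh5-Cre, neurons are implicated. Endothelium might still play a part in that case, but the experiment would be a poor basis for an endothelial therapy.

My recommendation is to fund the second cross now and commission the particles only if the phenotype persists with the sensory neurons spared.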